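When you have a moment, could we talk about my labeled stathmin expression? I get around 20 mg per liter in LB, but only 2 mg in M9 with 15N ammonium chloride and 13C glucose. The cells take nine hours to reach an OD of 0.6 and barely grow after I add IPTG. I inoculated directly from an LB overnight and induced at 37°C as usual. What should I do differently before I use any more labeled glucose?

The likeliest problem is the abrupt move from LB to M9, compounded by a lean medium and induction at 37°C. I'd rehearse these changes in 50 mL unlabeled cultures:

1. Adapt the cells through a daytime LB culture and an M9 overnight, then inoculate at OD 0.05 to 0.1.
2. Use 3 to 4 g/L glucose, 1 g/L ammonium chloride, 2 mM magnesium sulfate, 0.1 mM calcium chloride, thiamine and trace metals. If doubling still takes over 90 minutes, check the pH and strain auxotrophies.
3. Induce at OD 0.8 with 0.5 mM IPTG, comparing four hours at 37°C with overnight at 25°C by gel.

If yield stays low, grow in LB to OD 0.7, wash in M9 salts, resuspend in a quarter volume of labeled M9, and induce after an hour. That also saves glucose.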